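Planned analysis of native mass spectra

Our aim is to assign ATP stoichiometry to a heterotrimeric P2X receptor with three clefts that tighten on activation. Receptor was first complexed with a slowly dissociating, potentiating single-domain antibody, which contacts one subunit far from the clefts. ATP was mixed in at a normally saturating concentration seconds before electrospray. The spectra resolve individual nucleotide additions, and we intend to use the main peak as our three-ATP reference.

We will assign that peak by its mass difference from the ATP-free complex, because it may hold fewer than three nucleotides. Arriving first, the potentiator could shut a vacant cleft from a distance. We therefore predict missing ATP wherever the contacted subunit supplies the closing jaw, with normal filling elsewhere.

A matched sample will receive ATP before antibody and be sprayed under identical settings. A higher count there would support blocked entry, although mass cannot locate the affected cleft. This check is necessary because the idea rests on slight evidence from another receptor family.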